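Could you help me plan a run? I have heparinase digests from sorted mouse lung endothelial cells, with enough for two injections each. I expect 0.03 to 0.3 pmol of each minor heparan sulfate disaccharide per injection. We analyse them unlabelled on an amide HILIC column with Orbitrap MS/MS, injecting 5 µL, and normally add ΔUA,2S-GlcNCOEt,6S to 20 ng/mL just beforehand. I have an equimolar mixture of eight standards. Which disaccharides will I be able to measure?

The one to check first is ΔUA,2S-GlcNAc,6S, which is only one CH₂ lighter than your internal standard. Your spike delivers about 0.17 pmol, several times your lowest expected amounts. Its background could raise this analyte's floor around tenfold, which tuning for the fragile trisulfated species would not fix. That estimate rests on little evidence, so work through these steps before spiking the digests.

1. Begin with solvent blanks and replicate blanks containing only internal standard, ahead of any concentrated mixture. Extract the fragments of all eight analytes. This is the most informative step.

2. Prepare further blanks at 5, 10 and 40 ng/mL. A raw analyte area that climbs with concentration implicates the spike.

3. Compare any such peak with authentic analyte. The same retention and fragment ratios suggest an impurity, which even an Orbitrap cannot resolve from the analyte. Use less spike, another lot or another standard. If the peak follows the internal standard's retention, suspect co-isolation or in-source products and adjust the isolation window, fragments or gradient.

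4. Settle on the lowest spike with precise areas. Match its final concentration across digests, calibrants and fresh blanks.

5. Inject standards at 0.025, 0.05, 0.1, 0.25, 0.5 and 1 pmol. Calculate R as summed fragment area over internal standard area, and fit it against amount. Look for a positive intercept or plateau before subtracting anything.

6. Take s, the standard deviation of R in spiked blanks. Estimate the detection limit as 3.3s/slope and the quantification limit as 10s/slope, then verify them with replicate low standards. These tell you which disaccharides are within reach.

7. Run the digests. If you use one calibrant, keep it well above background and calculate amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank). Call these values semi-quantitative, and report anything indistinguishable from the spiked blank as not detected.

If the blanks are clean but sensitivity disappoints, examine sulfate loss, adducts, adsorption and matrix suppression. Repeat the checks whenever the lot, spike or instrument changes.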